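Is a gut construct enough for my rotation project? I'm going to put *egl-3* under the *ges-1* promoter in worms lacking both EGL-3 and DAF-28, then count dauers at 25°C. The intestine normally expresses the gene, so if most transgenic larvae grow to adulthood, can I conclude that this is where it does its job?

No. In this particular assay, neuronal constructs rescue too, and even muscle, which normally has no EGL-3, gives partial rescue when targeted. The reason is unsettled. Other labs see rescue restricted to certain cells for other phenotypes, so check yours: compare gut, neuronal and muscle constructs, using two or three expression-confirmed lines each against non-transgenic siblings. Then try removing native EGL-3 tissue by tissue, a sensible but untried-and-true step only in the sense of a first attempt, since redundant sources could mask it. With rescue alone, write that your gut transgene is sufficient.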